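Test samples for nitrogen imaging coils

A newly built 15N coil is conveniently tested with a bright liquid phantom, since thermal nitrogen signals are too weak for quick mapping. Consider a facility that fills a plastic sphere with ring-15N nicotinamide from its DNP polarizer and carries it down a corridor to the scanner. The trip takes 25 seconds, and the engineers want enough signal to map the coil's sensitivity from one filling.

Fill the phantom using ordinary water made alkaline with NaOH, and confirm a final pH of 12–13. At neutral pH, the ring nitrogen relaxes within seconds at low field, leaving almost nothing to image. Its lifetime keeps improving far beyond the pKa of 3.35, so pH 8 gives only partial protection. In strong base, neither a protective additive nor a transport magnet is needed. D2O cannot save a neutral sample and lowers lifetime and polarization in an alkaline one. Evidence is sparse and laboratories differ, so compare neutral and alkaline fillings on your own route.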